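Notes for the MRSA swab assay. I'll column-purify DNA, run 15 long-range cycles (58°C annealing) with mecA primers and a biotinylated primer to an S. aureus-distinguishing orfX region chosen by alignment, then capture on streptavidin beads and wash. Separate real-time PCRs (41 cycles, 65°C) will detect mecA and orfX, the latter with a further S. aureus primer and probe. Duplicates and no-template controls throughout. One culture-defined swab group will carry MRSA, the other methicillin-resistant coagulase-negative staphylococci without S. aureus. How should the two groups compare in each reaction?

The assay depends on physical linkage. In MRSA, extension from the biotinylated orfX primer runs into SCCmec, producing capturable molecules that carry both orfX and mecA. Resistant coagulase-negative staphylococci have mecA but should lack a well-matched site for that primer, so their DNA should mostly wash away.

One concern is that these organisms have their own orfX homologues, also adjacent to SCCmec. Some mismatched priming at 58°C is possible. A false orfX result, however, would also require amplification with a further S. aureus primer at 65°C and recognition by the probe. Since the region was selected to distinguish the species, failure at all these stages is unlikely to be common enough to erase the group difference.

The mecA reaction has less protection, because the gene is essentially the same in both groups. Its specificity comes entirely from selective priming, capture and washing. A little cross-primed product or genomic DNA remaining on the beads can register within 41 cycles, particularly from heavily colonised swabs, and no-template controls would not reveal this. Such background could produce mecA signals, but would not supply the S. aureus orfX signal.

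In the other direction, column purification shears DNA, so MRSA with a long orfX-to-mecA span may give weak or absent mecA signal when the bacterial load is low. This should cost some sensitivity without reversing the overall pattern.

The MRSA group should therefore be mostly positive in both reactions. The coagulase-negative group should be essentially negative for orfX, with mecA absent or generally later, although heavily loaded swabs may overlap weak MRSA samples. The orfX reaction should give the cleaner separation, and mecA alone should not be called MRSA.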